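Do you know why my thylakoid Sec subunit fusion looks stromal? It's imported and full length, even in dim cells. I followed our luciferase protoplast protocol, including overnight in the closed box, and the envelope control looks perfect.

The closed box is my main suspect. Darkness is fine for many luciferase assays, but it can leave SecY1 (SCY1) fusions in the stroma, because import carries on while thylakoid delivery stalls. Insertion probably needs the stronger proton motive force of lit thylakoids, though that's unproven, and other subunits may differ. Your envelope control doesn't test that step, and seeing the same thing in dim cells makes overload less likely.

Split one transfection in W5 between a clear, humid box and a foil-wrapped one beside it. Give them the plants' usual growth light at 22 °C, starting straight after the washes, and image at 12 hours. Include a stromal GFP control in both, and check that the lamp isn't warming the plate. If your fusion moves onto the chlorophyll in the light and the control doesn't, just change the incubation. For overnight runs, grow donors on a reversed 12 hours light, 12 hours dark cycle, so incubation falls in their day and more cells stay healthy. If you still have cells from the box, five hours of light may rescue the pattern.

If light doesn't help, I'd consider these next:

- The pattern may be correct. If your subunit is SecA1, a large stromal pool is normal. SecY1 and SecE1 are integral and favour unstacked membranes, which can be hard to tell from stroma, though SecY1 in lit cells should largely follow chlorophyll.
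- The tag may be blocking insertion or assembly. Try a longer flexible linker, or move it to the other end of the mature protein, keeping the transit peptide first.
- The subunit may be short of its partner. Co-expressing SecY1 and SecE1 at low doses is worth a try.

Fractionation is the quickest way to separate a misleading image from failed targeting. Lyse the light and dark samples in cold hypotonic buffer, pellet the membranes, and wash with 0.1 M sodium carbonate for 30 minutes on ice. Blot equivalent fractions, using Rubisco and LHCII as controls. Inserted SecY1 or SecE1 should stay in the pellet, whereas SecA1 should be soluble or wash off. Avoid boiling SecY samples, as they can aggregate.

If it remains soluble when it should be integral, test it in infiltrated leaves under a normal light cycle.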